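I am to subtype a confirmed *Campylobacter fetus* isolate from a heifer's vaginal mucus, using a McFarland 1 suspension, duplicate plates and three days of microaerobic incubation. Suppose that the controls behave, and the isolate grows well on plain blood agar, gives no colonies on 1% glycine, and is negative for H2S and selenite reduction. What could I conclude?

I would be sorting by a single dividing line, and those tend to misplace strains that differ from the textbook type. With glycine, the trouble is that subsp. *venerealis* can tolerate up to 1.1%. A tolerant strain grows on the standard plate and passes for subsp. *fetus*, a name that really requires growth above 1.1%.

But that mistake begins with colonies at 1%, and I would have none. Growth on plain agar would show that the inoculum was alive, and higher concentrations could add nothing.

So the ordinary reading would hold, with both negative reactions pointing to the classical biovar. I would report presumptive classical subsp. *venerealis* and send it for the usual genetic confirmation.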